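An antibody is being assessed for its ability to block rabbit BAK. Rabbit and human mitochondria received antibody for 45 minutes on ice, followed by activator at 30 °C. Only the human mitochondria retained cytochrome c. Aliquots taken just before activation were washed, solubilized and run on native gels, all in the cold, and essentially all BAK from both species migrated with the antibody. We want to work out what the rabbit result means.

Release is irreversible, so protection depends on occupancy when activator arrives. With antibody sites in excess at concentration C, occupancy approaches C/(C + KD), reaching 95% of that value after 3/(kon × C + koff). If this time greatly exceeds the cold incubation, an ortholog can escape inhibition, and pre-incubation at assay temperature is needed.

Here, however, the gel shows that occupancy was already near one before activation. Warming therefore has no binding left to complete. Accept the usual reading: under these conditions, the antibody binds rabbit BAK but does not inhibit it.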